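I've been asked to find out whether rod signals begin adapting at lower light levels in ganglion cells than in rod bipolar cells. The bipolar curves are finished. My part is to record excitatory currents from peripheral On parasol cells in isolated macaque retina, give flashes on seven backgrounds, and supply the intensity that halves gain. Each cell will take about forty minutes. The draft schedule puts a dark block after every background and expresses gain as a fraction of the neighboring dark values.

My comparison hangs on that denominator, and I can't trust it. In darkness the circuit suppresses weak responses, so gain varies with flash strength and sits slightly below its peak. The suppression appears to weaken after light exposure, even with negligible bleaching. Later dark blocks could therefore run high, pushing my normalized gains down and making adaptation seem to start too early. They could also conceal rundown.

I'll collect all dark responses first, at several flash strengths. Immediately afterward I'll measure gain at about 0.05 isomerizations per rod per second, where weak responses are linear, and repeat that block with identical flashes after every test background. Stretches where it shifts persistently beyond trial-to-trial uncertainty get dropped.

Gain will be the baseline-subtracted response divided by flash strength. I'll fit G = Gmax/(1 + I/I0) against background I, leaving Gmax free, and compare the halving intensity I0 with the bipolar value.

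Would longer dark waits rescue the draft? Recovery time is poorly known, so I won't count on a few minutes being enough.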